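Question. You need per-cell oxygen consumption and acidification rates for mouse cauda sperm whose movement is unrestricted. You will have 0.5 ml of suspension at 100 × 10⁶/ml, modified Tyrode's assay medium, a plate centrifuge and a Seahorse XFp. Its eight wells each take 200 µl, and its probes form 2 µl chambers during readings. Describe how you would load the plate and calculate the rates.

Model answer. The cells can roam through a much larger space than the instrument examines. In such an arrangement, only those within the examined space at the time produce the signal, so both loading and arithmetic must be based on them. Here that means one sperm in a hundred. A conventional load of a million would supply merely 10,000, and using the well's total as the divisor would make them seem a hundredth as active as they are.

Load about eight million, giving 80,000 per chamber. Attachment is unnecessary. Although this density looks likely to exhaust the oxygen, in this system it recovers fully between readings and basal rates stay stable for about 50 minutes.

Using wide-bore tips, put 80 µl into each of six uncoated wells. Spin at 1,300 × g for one minute in each plate orientation, replace the supernatant with 200 µl of medium, and resuspend. Fill two blanks. Equilibrate for 12 minutes, then mix, wait and measure for two, one and three minutes respectively. Average cycles three to six. Afterwards, count 10 µl from each mixed well and divide both rates by twice the count per microlitre.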